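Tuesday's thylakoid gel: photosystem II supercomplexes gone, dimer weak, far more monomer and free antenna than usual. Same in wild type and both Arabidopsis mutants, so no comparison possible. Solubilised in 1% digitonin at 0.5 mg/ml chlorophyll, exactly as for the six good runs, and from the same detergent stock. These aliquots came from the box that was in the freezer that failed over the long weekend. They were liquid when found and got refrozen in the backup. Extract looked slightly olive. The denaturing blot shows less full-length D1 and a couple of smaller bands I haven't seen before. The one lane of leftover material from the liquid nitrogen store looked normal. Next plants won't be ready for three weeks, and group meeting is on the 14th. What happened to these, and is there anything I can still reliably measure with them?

They degraded while thawed in the failed freezer. The D1 fragments indicate proteolysis, the olive colour suggests chlorophyll turning into pheophytin, and membrane damage plus refreezing would account for the dismantled supercomplexes. Your normal liquid nitrogen lane, with the same detergent, effectively clears the protocol.

I wouldn't trust them for any quantitative comparison, including complex abundance, activity, fluorescence, phosphorylation, pigments or lipids. Even denaturing blots are doubtful, because the genotypes may have degraded differently and chlorophyll is no longer a sound loading reference. They will do for testing antibodies or transfer conditions, and for showing that a stable protein is present, but a missing band proves nothing. Changing the solubilisation won't rescue them.

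Check what remains in liquid nitrogen. If all three genotypes are there, run one gel at about 5 µg chlorophyll per lane and keep a little for denaturing blots. Otherwise, a few spare leaves from any healthy, matched plants can give a miniprep. Even young plants can give you Fv/Fm after 20 to 30 minutes in the dark, without sacrificing them.

For the 14th, present whatever the six good runs support, with Tuesday's gel labelled as storage damage. Flag everything else from that freezer, and split the next prep into single-use aliquots between two stores.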